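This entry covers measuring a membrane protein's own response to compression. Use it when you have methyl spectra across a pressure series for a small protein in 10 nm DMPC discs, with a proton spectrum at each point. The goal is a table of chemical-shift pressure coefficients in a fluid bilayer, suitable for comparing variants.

1. Estimate where the fluid range ends, because gelation can contaminate the coefficients. Between 25 and 35 °C, expect a midpoint near 60 bar/°C × (T − 25 °C), plus 600–650 bar for the protein. Its presence resembles 10 °C of warming, so a pure-DMPC cutoff can discard most of your usable data.

2. Locate the acyl-chain intensity inflection for each variant and for empty discs, using 100 bar steps with 15 minutes of equilibration. The suggested offset comes from one system, and its size or sign may differ in yours.

3. Confirm that warming raises the inflection pressure and that a low-melting unsaturated lipid abolishes it, since signals can fade without gelation.

4. Fit shifts against pressure only below the onset of the loaded sample's drop. Points near the midpoint already include gel.

5. Treat higher pressures separately, because gelation can broaden exposed methyls and transfer buried ones into second peaks. Record this region as "outer lipids gelled," since simulations suggest that the two shells adjoining the protein remain largely disordered.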